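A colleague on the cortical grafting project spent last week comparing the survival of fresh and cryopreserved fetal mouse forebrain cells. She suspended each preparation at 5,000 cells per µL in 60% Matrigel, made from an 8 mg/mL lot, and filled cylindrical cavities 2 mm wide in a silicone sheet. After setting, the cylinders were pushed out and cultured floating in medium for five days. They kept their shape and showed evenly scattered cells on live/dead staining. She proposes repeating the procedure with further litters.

Her procedure is sound and can be repeated unchanged. The combination of fetal cells, small cavities and 60% Matrigel deserves a moment's thought, because in living cortex a tightly packed suspension can graft unevenly and leave gaps when the carrier is rich. For that operation, one part Matrigel to four of medium is a sensible first trial. Reports on it conflict, so it would need checking in a pilot of her own.

Her cavities, however, are silicone molds, and the gels come out of them. A floating cylinder with widely spaced cells gets its strength from the matrix and has no wound edge to join. Her concentration is 0.6 × 8 = 4.8 mg/mL, which properly clears the usual 3-4 mg/mL for a firm gel. Cutting it to 20% would leave 1.6 mg/mL and risk the cylinders falling apart on release.

She should keep the lot, setting time and cell density constant, and continue to inspect each cylinder after unmolding. She can then count live and dead cells at matched depths on coded images, average the cylinders within each preparation, and compare fresh with frozen cells using the litter as the replicate.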